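In human umbilical vein endothelial cells (HUVECs), overexpressing the Rho GTPase-activating protein (GAP) DLC1 blocks thrombin-induced Rho activation at the basal membrane. In total internal reflection fluorescence (TIRF) imaging, thrombin raises the signal of an active-Rho sensor by about half in control cells, but not in cells overexpressing DLC1. Yet the usual assay, a rhotekin pull-down on whole-culture lysate, still shows efficient RhoA activation in both. Relying on it alone would lead you to conclude wrongly that DLC1 does not inhibit Rho.

The block requires GAP activity but not recruitment to focal adhesions, since the isolated, cytoplasmic GAP domain also causes it. The likely explanation for the disagreement is that DLC1 acts locally while active Rho elsewhere in the cell dominates the lysate. However, imaging selects expressing cells, so DLC1 could instead dampen Rho throughout those cells while dim or negative neighbours supply the pull-down signal.

Either way, image the relocation sensor dT-2xrGBD by TIRF during stimulation, comparing control cells, wild-type DLC1 and the GAP-dead R677E mutant. A workable recipe is to image every 10 seconds for 3 minutes before and 12 minutes after thrombin, normalize each cell to its own baseline, and compare at 2 minutes. Keep sensor expression low, track the cell footprint, and include vehicle and inert membrane marker controls. This imaging resolves neither Rho isoforms nor resting activity. In resting cells, DLC1's effect shows indirectly as lower phospho-cofilin staining and traction, but not as lower myosin light chain phosphorylation.

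To learn whether a pull-down can serve, count the expressing cells and sort or select them if many are dim or negative. Then run both assays on matched cultures at the same time after thrombin. If the pull-down now detects inhibition, it is adequate on enriched cells. If only TIRF does, keep TIRF, but call the effect basal-specific only if confocal imaging shows preserved sensor recruitment at other membranes.

Pull-downs do not always miss DLC1: it lowers resting RhoA-GTP in HEK293T lysates, though not in HUVEC lysates. Nor does the basal block abolish downstream responses, since thrombin still enlarges adhesions and moves YAP into the nucleus in these HUVECs. The disagreement between assays is unproven for endogenous DLC1, other endothelial cells, other GAPs and other stimuli, so allow for it there by running both assays.

When a pull-down shows no effect of DLC1 in endothelial cells, image the expressing cells during stimulation before you conclude that it does not inhibit Rho.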